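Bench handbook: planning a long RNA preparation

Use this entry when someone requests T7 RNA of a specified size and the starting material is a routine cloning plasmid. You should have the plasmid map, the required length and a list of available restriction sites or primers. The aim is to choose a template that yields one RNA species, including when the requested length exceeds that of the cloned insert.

1. Measure downstream from the transcription start to the nearest boundary of the replication origin. This is your length allowance, because pUC-type origins can halt something like half of passing T7 polymerases without being labeled as terminators.

2. When the request fits, place the cut or reverse primer before that boundary. An origin outside the transcribed stretch does no harm.

3. When it does not fit, clone in enough DNA ahead of the origin to cover the deficit, or switch to an origin-free source. Do not borrow length by reading through the origin. Neither thorough cutting nor amplification removes a stop encoded in the DNA.

4. Count the T7 promoters, especially after adding one by primer. A second start would create another product.

5. Examine a DNase-treated pilot on a denaturing gel. Added DNA may also cause stopping, and behavior with other origins, orientations or conditions is not established.

6. Where rebuilding is impossible, recover the full-length band from a gel. Prepare extra RNA, since both early termination and extraction reduce the yield.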